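This method is for crosslinking electrospun gelatin membranes about 10 µm thick in glutaraldehyde vapor and mounting them in culture inserts. Bare mats this thin can be hard to handle, and the humid vapor can swell and fuse their fibers, sometimes into a film. On a thick backing of polyvinylpyrrolidone (PVP) fibers, gelatin fibers about 200 nm across keep their shape and diameter through 60–120 minutes over 15–25% glutaraldehyde at room temperature. The PVP itself collapses into a brittle film.

The PVP may protect the gelatin by absorbing moisture, but it may merely anchor the fibers, or these short exposures may leave bare gelatin intact too. The backing can later dissolve away because it lacks the amine groups that glutaraldehyde crosslinks in gelatin.

To see whether you need it, crosslink bare, foil-backed and PVP-backed gelatin from one spinning session in separate, identical jars under the conditions below. Compare fiber diameter and pore area by scanning electron microscopy as spun, after crosslinking and after washing. If bare mats fuse or are too fragile to mount, try PVP first.

One way to make the stack is to spin about 175 µm of PVP (1.3 MDa, 10% w/v in ethanol) at 5 mL/h and 10 kV, at 20% relative humidity and 30 °C. On top, spin about 11 µm of porcine type A gelatin (12% w/v in 90% v/v acetic acid) at 0.6 mL/h and about 15 kV.

Crosslink the stack in a closed chamber in a fume hood, over 25% v/v aqueous glutaraldehyde for 90 minutes at room temperature. This keeps PVP-backed gelatin stable in buffered saline for more than a week, whereas 60 minutes does not. Even after 120 minutes, gelatin treated over 15% lasts a day at most, and gelatin treated over 5% dissolves immediately.

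Mount the stack dry, with gelatin on the seeding side and without sharp bends, then immerse it to dissolve the PVP. One way to quench residual aldehyde is four hours in 2 M glycine, followed by two washes in buffered saline and a soak in medium. Measure stiffness wet, after the backing dissolves, since the dry crosslinked stack is at least ten thousand times stiffer.

Keep chamber size, mat area and backing thickness constant, and recheck the fibers before committing cells to a different gelatin, crosslinker or longer exposure. Bare gelatin is the right choice when it stays fibrous and mounts intact. Otherwise, default to the PVP backing and 90 minutes over 25% glutaraldehyde.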